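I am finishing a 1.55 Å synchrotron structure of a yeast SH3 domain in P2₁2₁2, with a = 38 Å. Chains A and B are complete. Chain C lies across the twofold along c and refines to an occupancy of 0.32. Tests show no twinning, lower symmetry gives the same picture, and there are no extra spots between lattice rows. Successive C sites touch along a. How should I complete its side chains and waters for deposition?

Build C in a temporary tripled cell, because no contour level will distinguish it from its superimposed mate.

Check that C, its mate and a vacancy can alternate along a without clashes, and that the P2₁2₁2 operators still reproduce the ordered packing. Add copies of A and B shifted by 38 and 76 Å, and include C once, away from its mates, all at full occupancy. Run REINDEX with (3h, k, l), making a′ = 114 Å.

Above all, give every unmeasured reflection a free-R flag too, preserving the old flags. REFMAC5 will then supply calculated map terms for them, which pulls the two densities apart.

Rebuild in Coot at about 1.5σ. In each cycle, recopy the corrected A and B, refine with NCS restraints and check rotamers and geometry. The map flatters your model, and the procedure has had little testing. Difference peaks recur every 38 Å, so place waters by their contacts.

Finally, collapse to the true cell without duplicates, with C and its solvent at 0.33. Refine once against the original data, inspect R-free and the difference map, and deposit that version.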